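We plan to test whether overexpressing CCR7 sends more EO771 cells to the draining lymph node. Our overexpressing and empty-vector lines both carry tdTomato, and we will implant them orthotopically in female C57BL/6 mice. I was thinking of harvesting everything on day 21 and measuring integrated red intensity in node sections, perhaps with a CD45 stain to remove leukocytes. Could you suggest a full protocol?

The biggest change I would make is to stop treating red intensity as tumour. In your model, a main source of nodal tdTomato is the follicular dendritic cell (FDC) network in each B-cell follicle. These networks are about as bright with poorly spreading tumours as with aggressive ones, so both arms would be inflated and a CCR7 effect could disappear. Your CD45 stain would leave them in, because FDCs are CD45-negative stroma. They likely retain the protein as immune complexes, but you need not settle that to score your slides.

Here is what I would do, bearing in mind that its performance relative to intensity measurements or flow has yet to be measured.

1. Replace the day 21 harvest with a fixed primary tumour size. Otherwise, faster growth could look like a greater ability to spread. Write down each animal's time since implantation, which may now differ between arms.
2. Fix the draining nodes and take cryosections from no fewer than three levels, spaced the same way in every node. A tiny deposit can fall between levels, so more is better.
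3. Stain for CD21/35 and IgD in channels well separated from tdTomato, and counterstain with DAPI.
4. Use IgD to find each follicle and CD21/35 to trace its FDC network. Leave out the web of red signal that follows it.
5. Leave out red material inside subcapsular sinus macrophages too. Add a marker such as CD169 if you cannot tell them from tumour cells.
6. Work around the sinus and then inwards, accepting a cell only if it is intact, has a nucleus, is filled with tdTomato and is negative for CD21/35.

Total the accepted cells over the sampled levels for each mouse, and test your CCR7 hypothesis on those totals.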